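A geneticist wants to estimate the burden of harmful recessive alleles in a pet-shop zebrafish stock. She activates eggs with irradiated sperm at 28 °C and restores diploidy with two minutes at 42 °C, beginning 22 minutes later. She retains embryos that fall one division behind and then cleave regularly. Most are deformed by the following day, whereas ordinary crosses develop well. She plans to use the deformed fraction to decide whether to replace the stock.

1. Does that fraction measure genetic burden?

No, it includes heat injury. Her pulse strikes early mitosis, a sensitive stage, and successful doubling does not show that embryos escaped harm.

2. What should she change first?

She should heat during the roughly two-minute interval after pronuclear fusion and before prophase, near 18 minutes, when tolerance is greatest. Staining timed, unheated embryos will locate it.

3. Can she blame the remaining defects on alleles?

She cannot, because even well-timed heat injures some embryos. Identically heated, normally fertilized siblings provide a rough check at one day.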